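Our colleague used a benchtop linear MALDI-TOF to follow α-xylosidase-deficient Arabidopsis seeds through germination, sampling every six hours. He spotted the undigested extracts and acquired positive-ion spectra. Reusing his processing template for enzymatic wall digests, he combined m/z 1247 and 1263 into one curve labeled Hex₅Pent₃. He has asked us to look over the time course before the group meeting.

The curve needs another measurement. The template treats 1263 as a potassium adduct, which is reasonable for fresh wall digests. Free sugars in these seeds, however, can be heavily oxidized, and the oxidized sodium adduct would occupy the same peak.

He should rerun the time points by accurate-mass LC-MS/MS in negative mode. Deprotonation removes the metal difference but preserves oxygen's 15.995 Da, giving 1239.389 beside 1223.394. A 136 Da cross-ring loss from the heavier ion, in place of 120 Da, identifies reducing-end oxidation. If he finds it, each form needs its own curve.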